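A test modelled on ideal specimens rejects real ones that lack the ideal feature.

Biochemists may require two proteins each to pull the other out of an extract before calling them partners. True partners in membrane complexes often succeed in only one direction, possibly because the tag used for capture is buried.

Clone tracking may require sequence reads to match a reference genome closely. One clone's reads can all fail together, possibly because its DNA differs locally, so an abundant clone disappears. Both rules mistake atypical for absent.

Exercise.

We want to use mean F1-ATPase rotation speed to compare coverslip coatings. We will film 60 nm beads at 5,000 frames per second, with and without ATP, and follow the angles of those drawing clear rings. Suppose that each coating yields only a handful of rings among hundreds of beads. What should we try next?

Solution. The yield depends on an appearance that working specimens may lack. The ring corresponds to the reciprocal capture or close match, and blob-like rotors to the missing partners or clone. With F1, rings can be a slow minority, so they could understate activity on every coating.

Reanalyse the movies before preparing more surfaces. Avoid angle tracking for blobs, since false crossings of the centre lose turns. Instead, compute each bead's power spectrum of x + iy. Excluding drift, divide forward-minus-reverse power by total power, and initially accept scores of at least 0.15. Tighten this until almost no ATP-free beads qualify, then read each speed from a Gaussian fitted to the difference spectrum.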